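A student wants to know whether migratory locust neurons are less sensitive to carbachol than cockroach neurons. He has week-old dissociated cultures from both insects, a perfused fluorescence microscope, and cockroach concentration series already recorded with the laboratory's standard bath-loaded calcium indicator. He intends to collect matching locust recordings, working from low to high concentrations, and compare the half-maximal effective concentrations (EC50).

**1. Most people would first copy the cockroach staining protocol. How could that distort the comparison?**

Locust neurons in culture rapidly trap several common acetoxymethyl (AM) dyes in compartments and pump them out. Because the highest concentrations come last, their responses would be underestimated most. The curve could plateau early, shifting the EC50 and suggesting a false species difference.

**2. What should he do before collecting curves?**

He should begin with Cal-520 AM. After a 10-minute wash in L15 with 10 mM HEPES (pH 7.3), cells receive 8 µM dye in that medium for 90 minutes at 30 °C. Loss rates are not established, so he should confirm even, steady fluorescence over a full session and challenge separate dishes early and late with 5 µM calcimycin. This ionophore needs no receptors, so a weaker late response suggests poor retention. The same indicator must pass in both species.

**3. Which values should he fit?**

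He should finish every recording with calcimycin, subtract background, and compute ΔF/F against the pretreatment baseline. Each point is then 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). This scaling cannot rescue failed loading.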